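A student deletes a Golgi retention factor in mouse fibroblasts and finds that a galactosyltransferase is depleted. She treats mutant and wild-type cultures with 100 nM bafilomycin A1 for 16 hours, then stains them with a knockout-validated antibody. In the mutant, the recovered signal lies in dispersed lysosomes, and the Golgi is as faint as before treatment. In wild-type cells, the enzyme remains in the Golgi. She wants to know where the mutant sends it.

**When can this kind of experiment mislead?**

It misleads when prolonged bafilomycin holds rescued protein in the Golgi, hiding its destination. One then blots lysosomes isolated without the drug, comparing untreated cells with cells given protease inhibitors.

**Has that happened here?**

No. The mutant Golgi gained no signal, and the rescued enzyme reached lysosomes, so the drug did not conceal delivery.

**How should she proceed?**

She should read the images as usual, comparing lysosomal signal divided by whole-cell signal between genotypes. Accumulation there supports lysosomal degradation after loss of retention.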